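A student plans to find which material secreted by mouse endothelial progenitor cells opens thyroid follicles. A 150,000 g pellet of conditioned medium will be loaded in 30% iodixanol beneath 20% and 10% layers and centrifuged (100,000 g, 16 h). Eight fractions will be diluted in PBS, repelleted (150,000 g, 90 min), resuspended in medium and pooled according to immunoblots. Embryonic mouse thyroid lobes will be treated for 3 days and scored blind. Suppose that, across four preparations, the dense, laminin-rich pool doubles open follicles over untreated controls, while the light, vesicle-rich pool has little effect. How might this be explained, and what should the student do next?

The first question is whether the gradient has time to separate vesicles from protein. In 30% iodixanol (about 1.16–1.18 g/mL), a 100 nm vesicle of density 1.11 g/mL rises at very roughly 3 cm per hour, and a 50 nm vesicle at a quarter of that. Sixteen hours should therefore float most vesicles, while protein assemblies stay near the bottom.

Repelleting is more selective. Free laminin, at roughly 11 S, would need around ten hours to clear a typical tube, whereas vesicles of a few hundred S pellet within 90 minutes if the iodixanol is well diluted. Laminin recovered through both pelleting steps is thus probably polymerized or in large matrix complexes. Losing free laminin would understate the dense pool's activity rather than create it.

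The long spin and repelleting might also inactivate vesicles. However, iodixanol is fairly inert and can be kept iso-osmotic, and the dense pool remains active after the same handling. Hiding a dominant vesicle activity would require severe, selective damage, since ordinary recovery losses affect both pools. That is possible but unlikely.

The likeliest explanation is that the activity belongs to non-vesicular material that co-pelleted with the vesicles. Laminin is a strong candidate because basement membrane signals orient epithelial polarity and promote lumen formation, although other dense proteins accompany it. The student should next immunodeplete laminin from the dense pool, alongside a control antibody, or knock it down in the producing cells, and then test rescue with purified laminin of the matching isoform. Titrating the starting pellet, each pool and the recombined pools at equal cell equivalents, with a blank gradient as vehicle control, would show how much activity was recovered and whether vesicles enhance it.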